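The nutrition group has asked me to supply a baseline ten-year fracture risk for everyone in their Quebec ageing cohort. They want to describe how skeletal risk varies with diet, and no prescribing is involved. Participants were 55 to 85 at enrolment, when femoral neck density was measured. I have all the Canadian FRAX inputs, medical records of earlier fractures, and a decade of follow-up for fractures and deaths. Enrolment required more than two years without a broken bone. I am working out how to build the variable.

The number and location of old fractures still predict new ones after bone density is accounted for. FRAX reduces that history to one yes or no, so it runs low for people with several fractures or a clinical vertebral fracture. Any diet group with many such people would look safer than it is.

First I'll tally each person's distinct, clinically diagnosed low-trauma fractures, dropping those of the skull, neck, hands, ankles and feet. I'll mark clinical vertebral fractures in their own column. Silent ones seen only on imaging have no established correction.

Next I'll run Canadian FRAX with femoral neck density, answering yes to prior fracture for anyone with a qualifying break.

Then comes the step that matters most. If the tally is two or more, I multiply major osteoporotic fracture probability by 1.3 and hip probability by 1.7. A rib and a forearm are enough, and a vertebral fracture among them doesn't earn a second 1.3. If the only fracture is a clinical vertebral one, I multiply major probability by 1.3 and leave hip alone. Everybody else stays as calculated, even someone with one old hip fracture.

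Risk categories come afterwards. A rib-and-forearm participant at 14% and 2.4% moves to 18.2% and 4.1%, staying below the 20% major threshold but passing the 3% hip threshold.

These factors have only been validated internally, mostly in referred women, so I should check them in our volunteers. Within each history group, I'll divide observed ten-year cumulative incidence, with death as a competing risk, by mean predicted probability. If we need our own factors, I'll calculate those ratios in a random two-thirds, retain the ones whose confidence intervals exclude one, and see whether adjusted ratios sit near one in the remaining third. The nutrition group will also get the raw scores for a sensitivity analysis.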